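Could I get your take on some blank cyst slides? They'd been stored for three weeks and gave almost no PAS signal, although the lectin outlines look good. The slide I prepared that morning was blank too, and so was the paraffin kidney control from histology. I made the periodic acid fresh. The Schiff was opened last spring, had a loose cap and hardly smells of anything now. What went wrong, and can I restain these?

Your Schiff reagent has almost certainly gone off. A loose cap lets sulfur dioxide escape, which fits the missing smell, and the blank fresh slide and kidney control point to the stain rather than storage. To confirm, add a few drops to a little formalin in the hood. Good Schiff turns red-purple quickly, while spent reagent gives a slow, bluish or absent reaction.

Yes, restaining should work. Keep the cyst slides cold and dark, get a new bottle and try kidney first, looking for crisp magenta basement membranes. If that's still blank, remake the periodic acid at 0.5% from a different stock.

Photograph the lectin outlines before you start, since the acid steps may dim them. Soak the coverslip off one slide in PBS, assuming an aqueous mount, and rinse in water. Repeat the periodic acid for 5 minutes, rinse, give it 15 minutes in room-temperature Schiff and wash gently for 10 minutes. If that works, do the rest together and reapply lectin as needed.

I'd trust the rescued slides for presence and distribution, but wouldn't pool their intensities with slides stained once, as they've been oxidised twice. Use unstained spares for those numbers if you have any. Date the new bottle, store it tightly capped as the label directs, and do the formalin test before each batch.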